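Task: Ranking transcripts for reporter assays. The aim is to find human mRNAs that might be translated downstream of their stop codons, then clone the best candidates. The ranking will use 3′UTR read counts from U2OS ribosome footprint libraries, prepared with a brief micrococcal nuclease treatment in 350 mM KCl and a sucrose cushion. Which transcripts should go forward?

Do not choose from these counts alone. With mild digestion, 350 mM salt yields more 3′UTR reads than 100 mM, up to about a fifth of mRNA reads, and heavier digestion reduces them. High salt therefore gives no assurance that the remaining reads reflect translation. Because labs get differing results, compare your recipe with a 100 mM version and a heavily digested version, each in duplicate. Adopt a change that lowers the share beyond the duplicate spread, fix salt and digestion across samples, and rank candidates from thoroughly digested libraries.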